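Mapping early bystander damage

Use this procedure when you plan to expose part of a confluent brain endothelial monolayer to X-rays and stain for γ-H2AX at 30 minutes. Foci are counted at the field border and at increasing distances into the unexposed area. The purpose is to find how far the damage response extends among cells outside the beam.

1. Reserve the irradiator through to fixation. Taking dishes back to the incubator lowers counts about 1.5–3 mm outside the field relative to its border, so early spread is underestimated.

2. Provide a heated stage and CO2-independent medium, because cells need stable temperature and pH.

3. Let dishes settle and rewarm before exposure. Bringing them in is harmless because no radiation response exists yet.

4. **Irradiate, leave the dishes motionless for 30 minutes and fix them in place.** This is the step that prevents the bias. Once fixed, they can travel.

5. Process shams identically to measure background. They cannot replace step 4, since they have no induced signal that movement could reduce.

6. Validate transport for other cells or times, where its effect is unknown. Compare carried and still dishes, each with shams, in three or more independent runs with matched medium, holding and timing. Blindly score sham-subtracted percent-positive nuclei in a preselected distant band, without border normalisation.

7. Adopt consistent transport if both groups clearly exceed shams and agree within a preset margin. If they differ, stop carrying or report the bias. Otherwise, keep dishes stationary.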